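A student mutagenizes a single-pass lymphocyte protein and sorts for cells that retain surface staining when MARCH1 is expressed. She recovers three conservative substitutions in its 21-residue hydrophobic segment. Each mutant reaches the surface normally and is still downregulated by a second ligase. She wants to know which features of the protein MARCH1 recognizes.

1. Are the three native residues required?

She cannot tell yet. Even conservative, ligase-specific substitutions can introduce interference into a helix that merely needs to be permissive.

2. What should she make next?

She should make all 21 residues valine, retaining boundary anchors, juxtamembrane regions and cytoplasmic lysines. After confirming comparable surface expression, she should compare downregulation with wild type.

3. How should she read the outcome?

Continued downregulation means the replaced side chains are dispensable and her mutations probably interfere. Resistance supports a sequence requirement, especially if the second ligase still works.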